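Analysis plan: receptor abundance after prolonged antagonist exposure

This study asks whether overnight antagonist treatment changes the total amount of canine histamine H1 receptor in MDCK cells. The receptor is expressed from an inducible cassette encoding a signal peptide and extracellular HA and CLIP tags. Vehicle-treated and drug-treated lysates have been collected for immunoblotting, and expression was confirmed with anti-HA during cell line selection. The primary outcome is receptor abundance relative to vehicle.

Detection will use an anti-SNAP antiserum that recognizes CLIP. On such constructs, anti-HA can detect immature receptor while missing the predominant N-glycosylated form, even in denatured samples. A drug that improved maturation could then appear to reduce abundance.

Bands will be assigned on the anti-SNAP/CLIP blot before densitometry. Controls will comprise parental cells, uninduced cells, and cells exposed to about 6 µM tunicamycin for the entire induction. Only bands absent from parental cells will qualify. The slower species lost with tunicamycin will be classed as mature, and the faster species replacing it as immature.

Using background-subtracted intensities, total receptor will be calculated as (mature + immature) / loading signal and expressed relative to the matched vehicle sample. Mature / (mature + immature) will be reported separately to distinguish altered processing from altered abundance.

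Evidence for selective HA detection is qualitative and may not extend to this receptor. Both antibodies will therefore be applied to aliquots of the same lysates, and HA data will be admitted only if the band patterns match. No correction factor will be applied.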